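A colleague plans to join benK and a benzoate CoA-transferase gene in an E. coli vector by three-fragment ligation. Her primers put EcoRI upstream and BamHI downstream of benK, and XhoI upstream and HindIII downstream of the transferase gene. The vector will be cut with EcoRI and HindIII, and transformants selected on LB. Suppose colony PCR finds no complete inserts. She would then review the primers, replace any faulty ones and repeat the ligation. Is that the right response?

Yes. These genes could tempt a reviewer toward a biological explanation, because in E. coli on rich medium BenK and a CoA-transferase give no correct clones together unless benzoyl-CoA-consuming enzymes are included. A drain on free CoA is the likely reason. But that diagnosis is relevant when the fragments are capable of forming the intended plasmid.

Hers are not. The downstream end of benK has a BamHI overhang, and the end it must meet has an XhoI overhang. Those ends do not pair, so the planned circle cannot close. The failure would occur in the ligation tube whatever the genes encoded, and it says nothing about how cells tolerate them. Adding more genes would leave the same junction open.

Her routine troubleshooting is therefore the right course.

1. She should choose one enzyme for the middle junction, confirming that it cuts inside neither gene. If BamHI qualifies, only the transferase forward primer needs replacing.

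2. She should simulate the digest and ligation, checking all three junctions, the orientation of both genes and the ribosome-binding sites. The new primer needs a few extra bases outside its restriction site for efficient cutting.

3. She should amplify the fragment again, digest and purify the pieces, and ligate them. A vector-only ligation will show the background, and an intact plasmid will show that the cells are competent.

4. She should screen across the junctions and sequence any candidates. Before using one, she should assay thioester formation and check that benzoate slows it more than a strain without BenK.

Repeated failure with ends that really do match would be the signal to move to a plasmid that also carries a consumer such as bbsABCD. The failure in question already has a plain explanation, and her next step is to order the corrected primer.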